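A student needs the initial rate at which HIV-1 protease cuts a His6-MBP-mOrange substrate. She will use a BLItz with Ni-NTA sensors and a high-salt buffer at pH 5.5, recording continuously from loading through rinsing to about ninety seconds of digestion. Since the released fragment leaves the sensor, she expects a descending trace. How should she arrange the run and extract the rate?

Observed loss equals cleavage plus wash-off, so cleavage equals observed loss minus wash-off at that same stage. The first rinse overestimates this term, since signal falls in a first tube wash and stops falling in a following drop wash.

She should therefore wash for 60 seconds in a 250 µL tube, then 30 seconds in a 4 µL buffer drop, and digest in a 4 µL drop. Identically handled buffer and inactive-enzyme controls supply the wash-off term. When they are nearly flat, it effectively vanishes, and she should report the initial digestion slope.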